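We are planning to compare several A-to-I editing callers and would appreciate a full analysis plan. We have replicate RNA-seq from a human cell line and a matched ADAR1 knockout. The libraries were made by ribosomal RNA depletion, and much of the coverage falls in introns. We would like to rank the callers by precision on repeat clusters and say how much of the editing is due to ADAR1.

Your intronic coverage matters most, because introns are where nuclear ADAR2 keeps editing after ADAR1 is gone. It can sustain nearly half of a typical cluster's editing, across most edited transcripts, even when the knockout has worked perfectly. Counting those calls as false would understate precision and punish your most sensitive caller.

1. Add an ADAR1/ADAR2 double knockout, sequenced the same way. This is your negative control.
2. For each caller, find clusters in pooled wild-type replicates. Merge regions sharing a mismatch type within 100 nucleotides, and begin by requiring five sites. Real isolated sites will need separate evaluation.
3. Count T-to-C alongside A-to-G if you ignore strand. Run C-to-T and G-to-A through the same process as noise controls.
4. Calculate E = G/(A+G) over reference adenosines in the same regions for every genotype. Low-coverage regions are unevaluable.
5. Accept clusters with 1 − E(double)/E(wild type) ≥ 0.85, regardless of the single knockout. Label essentially unchanged clusters false and intermediate ones ambiguous, then compare precision.
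6. Tune thresholds against the control transitions, aiming for only a few percent of retained clusters.
7. Estimate ADAR1 dependence as [E(wild type) − E(single)]/[E(wild type) − E(double)], separately for introns and untranslated regions. The remainder is what ADAR2 manages alone, which may differ from its normal contribution.
8. Call each knockout independently, because accepted clusters lack double knockout signal by definition. The excess of editing-type transitions over controls should disappear in the double knockout.

If you cannot obtain that line, call reproducibly reduced clusters ADAR1-dependent, and leave persistent ones unresolved unless variants or misalignment explain them. Bound precision by counting unresolved calls first as false and then as true.

Evidence for a large residual is narrow, and other labs report mixed results. Cells with little ADAR2, or mature mRNA libraries, may retain far less. The single knockout's excess in step 8 will show how much survives in yours.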